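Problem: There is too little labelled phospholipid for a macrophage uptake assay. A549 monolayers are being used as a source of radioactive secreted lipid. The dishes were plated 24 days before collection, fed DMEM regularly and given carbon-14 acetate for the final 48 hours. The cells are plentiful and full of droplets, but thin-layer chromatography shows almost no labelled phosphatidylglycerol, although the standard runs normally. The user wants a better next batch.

The telling detail is 24 days without passage. By then A549 cells have nearly stopped making phosphatidylglycerol, and stored lipid accompanies metabolic decline. Extra tracer will not reverse that, and dying cells may contaminate the preparation with membranes.

Reseed at 3,000 cells per square centimetre in low-glucose DMEM with 10% serum. Label serum-free over days 5 to 7 for secretion, or days 2 to 4 to favour phosphatidylglycerol synthesis. These approximate windows reflect output per unit protein, so check the yield per dish in a small batch before scaling up.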